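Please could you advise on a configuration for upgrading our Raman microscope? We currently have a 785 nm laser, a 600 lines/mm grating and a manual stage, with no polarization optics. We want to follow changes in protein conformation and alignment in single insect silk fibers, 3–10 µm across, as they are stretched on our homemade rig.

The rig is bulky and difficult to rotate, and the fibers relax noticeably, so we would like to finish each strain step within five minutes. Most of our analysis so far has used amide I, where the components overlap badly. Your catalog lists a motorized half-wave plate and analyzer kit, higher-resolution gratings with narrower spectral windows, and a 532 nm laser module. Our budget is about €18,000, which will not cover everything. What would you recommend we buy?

I recommend the motorized half-wave plate and analyzer kit. It lets you measure alignment without turning the rig, and it helps separate the amide I components because they respond differently to polarization.

Keep your present grating and laser. Silk's amide I components are intrinsically broad, so higher resolution will do little for the overlap, and a narrower window could cost you amide III. A new grating only makes sense if you later need to track very small stress-induced shifts. The 532 nm laser gives more signal but risks fluorescence and damage, so consider it only if 785 nm proves too slow.

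Before ordering, request a trial on your fibers and confirm that the installed price fits your budget. For the measurements:

- Record about 800 to 1750 cm⁻¹ in one window if possible, so amide III and the backbone bands support your fits. If your silk contains aligned α and 3₁ helices, their opposite amide I polarizations may cancel, so check the helical bands near 1266 and 1416 cm⁻¹ before calling the helices unoriented.
- Allow about a minute for relaxation, then collect along, across, across and along the fiber for 30 to 45 seconds each, with the analyzer parallel to the laser polarization. This order cancels steady drift and fits within five minutes.
- Correct the instrument's polarization bias using an isotropic sample, and fit both directions with shared positions and widths.

Put any remaining money toward a long-working-distance 50× objective to clear the rig and a scrambler after the analyzer.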